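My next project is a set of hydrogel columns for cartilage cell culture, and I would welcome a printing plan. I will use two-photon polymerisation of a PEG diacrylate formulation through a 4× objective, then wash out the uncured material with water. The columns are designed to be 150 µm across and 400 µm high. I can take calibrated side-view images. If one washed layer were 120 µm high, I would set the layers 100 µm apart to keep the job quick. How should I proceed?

Before committing to 100 µm, print a slide of trial stacks. In LCM-BA740 with a 4× objective and OrmoDev, single-layer height can overstate the workable spacing about fivefold. Tall blocks spaced too widely in that resin emerge shortened or deformed, or vanish, and more power does not bring them back. Too little overlap to withstand development is the likely reason. Whether your hydrogel has a similar gap is not established, so its spacing must come from its own multilayer blocks.

1. Choose the power, scan speed and line spacing you intend for the columns, and use them across the whole slide.

2. Write one single layer at the glass surface. This will show whether the exposure lets anything survive the wash.

3. Beside it, write four blocks of 150 × 150 × 400 µm. Give one your planned 100 µm spacing, and give the others a half, a fifth and a tenth of that, namely 50, 20 and 10 µm.

4. Wash the slide with the same timing and handling that the real columns will receive.

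5. Image everything from the side, keeping the gel wet as it will be in use. Record whether each block is intact, deformed or missing.

6. Calculate measured height divided by 400 µm for each block. You want a sound shape and a value close to one. Tighter spacing and higher power can push a block beyond its design height, so do not simply pick the tallest.

7. If the single layer and the 10 µm block are both lost, improve the exposure or the adhesion to the glass and run the slide again.

8. If you need a quicker job, try a faster scan and confirm that blocks survive at that speed too.

If the 100 µm block is intact and near its design height, keep your plan. If only closer spacings achieve that, print the columns at the widest of them.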